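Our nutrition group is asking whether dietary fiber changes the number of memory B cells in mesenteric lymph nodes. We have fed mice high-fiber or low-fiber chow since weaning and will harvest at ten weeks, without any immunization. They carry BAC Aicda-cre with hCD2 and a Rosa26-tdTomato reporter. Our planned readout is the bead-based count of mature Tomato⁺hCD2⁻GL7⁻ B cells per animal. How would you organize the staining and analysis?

Take the spleens too, and change your primary readout. Some B cells acquire Tomato while developing, without detectable hCD2, and later circulate as labeled naive cells. A maturity gate keeps them. A diet that merely enlarged the naive pool in the nodes could thus appear to increase memory.

Begin with a few mice on each diet. Nodes contain few transitional cells, so obtain the labeled T2 fraction, b, from the spleen. Obtain f, the labeled fraction of mature non-germinal-center B cells, from the same animal's spleen and nodes separately. The quotient b/f is a rough guide to how much labeling predates maturity, assuming an unchanging labeling rate and no survival difference. Near one, your planned count would mostly reflect development. Mice lacking Cre will not expose this. Evidence from spleen is mixed across labs and may not carry over to gut-draining nodes, so rely on these measurements and redo them for other ages, drivers or reporters.

For the main experiment, identify viable single CD19⁺B220⁺ cells lacking CD138 and CD3, since T cells can be labeled as well. Retain CD93⁻CD43⁻ events, followed by CD38⁺GL7⁻ events and finally Tomato⁺hCD2⁻ events.

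Within that population, count only cells with additional evidence of memory. Make IgM⁻IgD⁻ cells, preferably confirmed as IgA⁺ or IgG⁺, your main endpoint. As a secondary endpoint, count IgM⁺ cells displaying CD73, CD80 or PD-L2 after excluding any with a marginal zone phenotype. Acknowledge that memory lacking those markers goes uncounted.

If events are sparse, keep these boundaries and pool animals within a diet, treating each pool as one replicate. Immunization followed by antigen-probe staining after at least four weeks is another option, although it changes your question.

To validate the endpoints, sort each population and compare its share of mutated JH4 introns with unlabeled naive and germinal center cells. Averages can be dominated by a few sequences, and even this share indicates only enrichment.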